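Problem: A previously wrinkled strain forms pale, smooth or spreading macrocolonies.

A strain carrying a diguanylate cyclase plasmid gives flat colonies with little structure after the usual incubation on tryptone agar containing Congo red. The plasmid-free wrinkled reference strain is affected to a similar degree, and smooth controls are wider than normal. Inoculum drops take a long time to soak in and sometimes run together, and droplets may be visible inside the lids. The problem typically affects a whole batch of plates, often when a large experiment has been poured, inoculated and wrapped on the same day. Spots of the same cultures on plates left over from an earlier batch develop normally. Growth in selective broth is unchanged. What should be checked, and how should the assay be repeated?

The plates are most likely too wet. Slow absorption, merging drops and condensation all indicate surface water, which lets cells spread and suppresses wrinkling. The affected plasmid-free reference and normal development on older plates clear the cultures and plasmid.

Check how long the batch was dried before use. To confirm the cause, dry a few unused plates from it with the lids off in a laminar flow hood for 30 to 45 minutes, then spot the same cultures on these, on undried plates and on any remaining older ones. If drying restores wrinkling, moisture was responsible. If it does not, or the agar feels soft, check for too little agar, excess water or poor mixing before pouring, and remake the medium. If colonies wrinkle but remain pale, check the Congo red stock and concentration, usually 40 µg/mL.

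For the repeat, use the recipe and ingredient lots that worked previously. Cool the medium to about 50 to 55°C, mix well and pour a fixed volume, such as 25 mL per 90 mm dish. Leave the plates unwrapped in a single layer with the lids on for one to two days at room temperature. If they must be used the same day, give them all the same time in the hood. Stop before the agar shrinks or cracks, as overdrying also changes morphology.

Test one plate before inoculating the rest: a 5 µL drop should stay compact and soak in within about 10 to 15 minutes. Spot 2 to 5 µL of cultures at matched density, well apart, and let the drops absorb fully before moving the plates. Incubate inverted at the usual temperature in short stacks without sealing, using a loosely closed box for long incubations.

Include wrinkled and smooth controls on every plate, and score only plates where both behave normally. Results from the affected batch should not be counted as negatives.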